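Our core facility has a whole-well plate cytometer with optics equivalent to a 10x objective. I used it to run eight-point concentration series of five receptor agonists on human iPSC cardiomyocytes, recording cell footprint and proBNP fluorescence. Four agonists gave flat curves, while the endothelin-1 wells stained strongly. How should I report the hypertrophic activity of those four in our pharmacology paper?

Report them as unresolved until you have measured transcripts. Flat imaging curves can conceal a two- to fivefold rise in NPPA or NPPB, and bright endothelin-1 wells show only that your cytometer detects strong responses. Footprint may stay constant even with that stimulus. Repeat the nontoxic concentrations for 24 hours in several independent differentiations, adding 10 nM bryostatin-1 as a moderate comparator, and quantify both genes by qPCR. Writing "inactive" requires responses to both endothelin-1 and bryostatin-1, plus upper confidence bounds for both genes beneath a cutoff based on vehicle noise.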